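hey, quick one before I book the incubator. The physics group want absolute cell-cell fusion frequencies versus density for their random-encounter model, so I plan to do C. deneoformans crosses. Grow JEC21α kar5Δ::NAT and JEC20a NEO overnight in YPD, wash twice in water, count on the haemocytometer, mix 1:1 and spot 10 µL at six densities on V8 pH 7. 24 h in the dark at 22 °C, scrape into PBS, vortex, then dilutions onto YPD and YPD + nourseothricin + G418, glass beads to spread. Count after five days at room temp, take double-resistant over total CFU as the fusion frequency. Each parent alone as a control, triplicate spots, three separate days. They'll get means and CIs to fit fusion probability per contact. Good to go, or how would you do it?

Let's trace what a fused pair must do before we count it. It has to survive scraping, keep both resistance genes together and grow into a colony. Any loss along that route will look like a lower fusion probability to the physicists.

The water washes remove nutrients that would suppress mating, which suits us. Vortexing and beads could damage filaments, but at 24 hours these should mostly be short. The single-parent controls cover spontaneous resistance, and fresh fusion on the selection plates is unlikely on rich medium containing both drugs.

The NAT marker is more troubling, because it also removes KAR5, which functions in nuclear fusion. The cells can probably still fuse, but the two resistance genes start in separate nuclei. If those nuclei merge, we get a diploid that passes both markers to its daughters. If they don't, the colony depends on maintaining a dikaryon, which can shed singly resistant buds that the drugs kill. The wild-type partner may supply enough Kar5, and room temperature favours dikaryotic growth, so we may well get colonies. However, we cannot assume normal recovery, and neither parent alone would reveal the shortfall. A constant loss might preserve the curve's shape while making its absolute scale wrong.

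Then there is V8, which feeds the cells as well as inducing mating. Sparse spots can go through more divisions than crowded ones, so total CFU at harvest is a denominator that shifts with the very variable we are testing. Growth also creates new contacts, mostly between siblings that cannot mate with each other.

I would make two changes before booking. Replace the kar5Δ parent with a KAR5-intact JEC21α carrying NAT at a neutral site, and harvest matched spots at time zero and intermediate times so the model uses measured growth. I am fairly sure growth risks distorting the density curve, and less sure how much kar5Δ would cost us. Even then, the counts represent recoverable fusion products rather than every fusion.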